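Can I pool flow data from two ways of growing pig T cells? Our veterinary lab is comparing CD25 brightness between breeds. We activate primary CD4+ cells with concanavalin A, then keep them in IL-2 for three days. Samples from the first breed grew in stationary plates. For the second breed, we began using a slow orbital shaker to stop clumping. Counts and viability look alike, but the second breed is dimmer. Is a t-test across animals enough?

No test can separate breed from shaking in that design. In activated human CD4+ cells, gentle agitation over days can reduce surface CD25 and ICAM-1 even with IL-2 present, and similar counts do not rule that out. The evidence is sparse, differs among labs and may not carry over to pigs, so test it directly.

Take fresh cells from both breeds, activate each animal's cells together, and divide them between still and shaken plates of matching format, volume and density. Stain at the split, on day two and on day three for CD25, plus ICAM-1 if you have a validated antibody. Use the brightness of all live singlets, since percent positive may barely move. Check clumping and viability too.

For every animal, compute log2(shaken intensity / still intensity). Consistently negative values mean that your culture change lowers the baseline, although they do not show that lost contact is the reason. Above all, compare breeds only within the same culture condition, and do not pool the existing sets.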